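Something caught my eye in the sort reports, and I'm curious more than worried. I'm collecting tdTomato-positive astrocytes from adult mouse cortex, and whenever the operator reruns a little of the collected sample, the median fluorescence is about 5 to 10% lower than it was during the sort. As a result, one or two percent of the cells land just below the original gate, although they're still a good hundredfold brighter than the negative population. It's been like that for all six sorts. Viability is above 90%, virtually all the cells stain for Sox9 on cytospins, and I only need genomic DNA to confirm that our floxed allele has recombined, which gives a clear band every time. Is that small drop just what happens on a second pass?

Yes, a 5 to 10% drop on reanalysis is normal, and nothing you describe suggests a problem with the sort.

Small losses can come from a little photobleaching, slight leakage of tdTomato from cells stressed by sorting, or the change from sample buffer to mostly sheath fluid. Each measurement also carries some noise, so a cell that only just cleared the gate the first time can fall just below it the second. That easily accounts for your one or two percent. Contaminating negative cells would sit down with the negative population, whereas yours are still a hundredfold brighter.

With viability above 90%, nearly uniform Sox9 staining and a clear recombination band across six sorts, I'd carry on exactly as you are. If you need to quote purity, ask the operator to put the reanalysis gate in the gap between the two populations, so those slightly dimmer cells are counted as the positives they are.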